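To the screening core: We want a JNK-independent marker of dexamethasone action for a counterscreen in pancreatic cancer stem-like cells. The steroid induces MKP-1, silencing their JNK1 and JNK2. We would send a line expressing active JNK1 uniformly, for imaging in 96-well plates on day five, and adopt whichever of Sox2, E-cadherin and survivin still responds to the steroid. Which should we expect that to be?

Patchy expression is the usual concern with imaging a rescue, but your uniform line removes it. What concerns us is that one member of a family is being asked to speak for all of them. When several are blocked and one is restored, anything controlled by the others keeps responding, just as an unrelated target would.

We expect survivin to pass your test, probably for that reason. On the little evidence available, Sox2 and E-cadherin mainly follow JNK1, while survivin mainly follows JNK2, which your construct doesn't replace. You could end up with a JNK-dependent counterscreen and discard the very compounds that act on JNK.

Before calling any marker independent, please check whether the isoforms split these outputs between them. In the parental cells, deplete JNK1 and JNK2 individually, verify that the other remains, and stain for all three proteins. Include steroid-treated wells with MKP-1 knocked down, where a weaker response would put the marker below that phosphatase. Finally, apply two different pan-JNK inhibitors without steroid. Adopt a marker only if it holds steady under verified inhibition of the whole family.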